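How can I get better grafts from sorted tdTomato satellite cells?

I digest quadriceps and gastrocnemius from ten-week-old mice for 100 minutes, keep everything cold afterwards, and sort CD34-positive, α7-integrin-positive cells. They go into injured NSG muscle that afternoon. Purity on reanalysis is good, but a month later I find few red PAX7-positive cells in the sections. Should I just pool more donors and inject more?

Satellite cells activate the stress kinases p38 and JNK while the muscle is still digesting, within 40 minutes. That promotes early activation and death, so your cold steps arrive too late, and extra donors would supply equally stressed cells.

Add 10 µM SB202190 and 2.5 µM SP600125, fresh from DMSO stocks, to your enzyme, lysis, antibody, sort and collection solutions. Dissection and wash buffers get 1 µM and 0.25 µM respectively.

Mince in 2 mg/mL collagenase A, 3 mg/mL dispase II, 10 µg/mL DNase I, 0.4 mM CaCl₂ and 5 mM MgCl₂. Incubate for 20 minutes at 37 °C, let the chunks sink, and pipette the liquid into ice-cold HBSS/BSA with both inhibitors. Repeat once on the chunks with new enzyme mix. Combine, filter at 40 µm and continue to your sort.

The engraftment evidence rests on few animals, so run a DMSO-only preparation alongside. Look for weaker phospho-HSP27 and phospho-c-JUN staining after digestion, and roughly twice as many cells having divided by 48 hours in culture.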